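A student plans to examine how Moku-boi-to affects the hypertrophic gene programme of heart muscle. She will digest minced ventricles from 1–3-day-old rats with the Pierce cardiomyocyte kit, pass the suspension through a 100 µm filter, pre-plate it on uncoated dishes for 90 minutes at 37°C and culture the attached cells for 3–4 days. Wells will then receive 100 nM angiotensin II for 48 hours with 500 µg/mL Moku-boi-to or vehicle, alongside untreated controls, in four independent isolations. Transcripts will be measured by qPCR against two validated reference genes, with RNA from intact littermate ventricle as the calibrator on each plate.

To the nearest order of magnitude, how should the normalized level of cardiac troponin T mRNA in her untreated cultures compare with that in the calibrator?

The answer depends on which cells she keeps. Neonatal ventricle yields myocytes along with fibroblasts, endothelial cells and other non-myocytes, and the 100 µm filter passes them all. During 90 minutes on uncoated plastic, fibroblasts and some other non-myocytes attach readily, while most myocytes stay in suspension. Pre-plating enriches myocytes only if the unattached fraction is collected. As written, she discards that fraction and cultures the contaminants.

Some myocytes will stick or escape rinsing, but to approach the tissue's troponin T level they would need to supply a large share of the RNA. They will probably start at roughly a tenth of the attached cells or fewer. They then barely divide, while the fibroblasts multiply over the five to six days before harvest. Normalization cannot correct this, because all the cells express the reference genes, whereas cardiac troponin T is essentially restricted to myocytes. Culture itself can lower sarcomeric transcripts, but that would probably be a change of only a few-fold.

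My rough estimate is that her untreated cultures will contain about one-hundredth of the calibrator's normalized troponin T mRNA, perhaps approaching a tenth if many myocytes are retained. Any response to angiotensin II or Moku-boi-to would mainly reflect fibroblasts. She should instead transfer the unattached cells after pre-plating to fibronectin- or gelatin-coated wells and confirm their identity by troponin T or α-actinin staining. Those cultures should be of the same order as intact ventricle.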